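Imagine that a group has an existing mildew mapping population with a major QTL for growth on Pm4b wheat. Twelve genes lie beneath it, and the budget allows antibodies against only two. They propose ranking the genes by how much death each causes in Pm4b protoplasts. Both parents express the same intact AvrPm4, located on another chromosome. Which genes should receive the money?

A QTL reflects a difference between parents. These parents supply the same trigger, so the difference may lie in whether its effect is blocked. A blocker causes no death with the receptor alone, and would tie with irrelevant genes in the proposed ranking. The useful score must therefore measure protection.

Confirm that AvrPm4 lowers YFP in the Pm4b cells. Then test both parental alleles of each gene with and without AvrPm4, equalising DNA with GUS plasmid. For wells containing AvrPm4, subtract the fluorescence of the AvrPm4-plus-GUS control. Rank highest the genes with a repeatable gain from the virulent allele and none from the avirulent one. SvrPm4, where Pm4 virulence maps, behaves this way for the GBR_JIW2 and CHE_96224 alleles in cells stably overexpressing Pm4b.

Why does one version protect while the other does not? Nobody has established how SvrPm4 suppresses, or whether the inactive version merely accumulates poorly. The ranking requires neither answer, so fund antibodies for the genes with the clearest allele-specific rescue.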